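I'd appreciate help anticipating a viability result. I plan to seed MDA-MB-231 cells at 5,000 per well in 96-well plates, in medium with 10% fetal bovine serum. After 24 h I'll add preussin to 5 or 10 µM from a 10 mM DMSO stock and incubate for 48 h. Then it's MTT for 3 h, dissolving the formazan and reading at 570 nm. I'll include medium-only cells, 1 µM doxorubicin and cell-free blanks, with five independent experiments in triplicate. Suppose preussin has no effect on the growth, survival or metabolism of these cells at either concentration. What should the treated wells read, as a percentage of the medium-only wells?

Let's start with what the reader sees at 570 nm: purple formazan, made when living cells reduce MTT. The signal depends on cell number and reducing activity per cell. We've supposed preussin changes neither, so any difference must come from something else we added.

The obvious candidate is DMSO, which the medium-only wells lack. From a 10 mM stock, 5 µM is a 2,000-fold dilution and 10 µM is a 1,000-fold dilution, giving 0.05% and 0.1%. Could that resemble a drug effect? We'd need a loss of roughly 10% or more to notice it convincingly, and that generally takes DMSO nearer 0.5–1% or above. MDA-MB-231 cells in 10% serum tolerate 0.1% well over 48 hours, so we'd expect a few percent at most. A matched vehicle well would document this, but its absence doesn't change our prediction.

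Could preussin itself supply colour or reduce MTT? It is a pyrrolidine alcohol with a simple phenyl group and an alkyl chain. It has no chromophore absorbing at 570 nm and no strongly reducing group such as a thiol or catechol, so appreciable signal at 10 µM is implausible. Background from the medium is common to the wells and comes off with the blanks.

After blank subtraction, we should see about 100% of the medium-only value at both concentrations, with ordinary scatter of roughly 5–10% and no consistent dose trend. The doxorubicin wells should read clearly lower.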